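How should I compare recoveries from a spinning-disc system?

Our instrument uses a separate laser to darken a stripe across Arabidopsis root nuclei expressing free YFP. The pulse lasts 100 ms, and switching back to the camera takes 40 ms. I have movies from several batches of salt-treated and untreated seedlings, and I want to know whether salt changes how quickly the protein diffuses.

With stripes, as with spots, a small sluggish population bleaches disproportionately and can make unchanged fast diffusion look slower in a one-component fit. Whether free fluorescent protein has that population is disputed, so test your roots. Simulate diffusion inside a closed nucleus, including the stripe, pulse and switching delay, and match the first image by adjusting the bleach rate. Fit each treatment with one component, tail included. Accept a second only if it cures a misfit that recurs across batches, looking hardest at early frames. Then compare the fast coefficient and slow fraction individually.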